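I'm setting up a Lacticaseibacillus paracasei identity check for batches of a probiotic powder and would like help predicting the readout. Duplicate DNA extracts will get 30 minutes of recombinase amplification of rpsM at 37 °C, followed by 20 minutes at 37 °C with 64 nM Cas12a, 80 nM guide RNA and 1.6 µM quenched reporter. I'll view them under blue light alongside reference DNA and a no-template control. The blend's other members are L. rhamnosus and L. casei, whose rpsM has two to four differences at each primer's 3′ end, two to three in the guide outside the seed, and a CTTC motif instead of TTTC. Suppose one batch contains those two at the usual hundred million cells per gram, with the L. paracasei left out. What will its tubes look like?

Both duplicates should stay dark, like the no-template control, while the reference DNA glows brightly.

With such close relatives present, the thing to weigh is whether their rpsM could get through both recognition steps. Recombinase amplification tolerates scattered mismatches, but differences at the 3′ end interfere with the polymerase starting extension. Two to four at that end of both primers should leave little or no product.

Any product that did form would then be a poor Cas12a target. The enzyme prefers a TTTV motif beside the target and recognises CTTC less efficiently. Two or three guide mismatches outside the seed would not reliably discriminate on their own, but combined with the weaker motif they should slow activation considerably. A visible signal in 20 minutes from such a target would need abundant amplicon, which the mismatched primers are unlikely to supply.

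The cell numbers don't overcome this. A hundred million cells per gram gives very roughly 10⁴ to 10⁶ genome copies per reaction after a typical extraction. That is well below a picomolar, whereas visible fluorescence generally takes high picomolar to nanomolar amounts even of a perfectly matched target.

The reporter should therefore remain quenched, and the batch will correctly fail the identity check for L. paracasei.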